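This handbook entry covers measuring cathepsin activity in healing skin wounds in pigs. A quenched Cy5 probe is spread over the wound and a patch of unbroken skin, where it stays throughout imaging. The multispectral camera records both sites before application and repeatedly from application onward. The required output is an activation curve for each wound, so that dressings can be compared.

Most people would first fit one dye spectrum and subtract the opening frame. However, unreacted probe glows too, and its movement into or out of a wound would masquerade as changing activation.

1. Record untreated tissue and any visible support, because both contribute background. Keep settings identical throughout.
2. Sample unbroken skin immediately after application to define intact probe. The wound may activate it too quickly.
3. Sample the wound at maximal activation to define activated probe, since tissue can alter its emission.
4. Subtract the corresponding autofluorescence from both samples so that they represent probe alone.
5. Unmix all frames nonnegatively against both probe references and the backgrounds. This matters most, because it gives unreacted probe its own channel.
6. Sum activated signal, remove its pre-application value, and divide by treated area, and by volume if it varies, to make wounds comparable.
7. Confirm that skin's activated signal stays low and an inhibitor suppresses the wound's, because solvent and concentration also shift spectra.
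8. Repeat without the intact reference, since the benefit in wounds is unestablished. If the spectra match or weights trade erratically, use one dye spectrum, baseline subtraction and the inhibitor control.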